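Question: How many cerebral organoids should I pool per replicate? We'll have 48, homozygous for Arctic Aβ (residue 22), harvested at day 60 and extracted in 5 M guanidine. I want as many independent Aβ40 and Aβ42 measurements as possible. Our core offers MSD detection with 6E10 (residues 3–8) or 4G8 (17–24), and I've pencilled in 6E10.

Best answer: Pool size hangs on a choice between two antibodies, one facing a modified epitope. It's easy to presume that one needs more material, but retained binding, background and the target's forms together decide that. Presuming so of 4G8 could make your pools needlessly large and your replicates few.

In young homozygous Arctic mouse brain, one unexplained report actually favours 4G8 over 6E10 for sensitivity. Organoids need their own check.

Extract a few together and titrate that extract on both kits from 1:20, keeping guanidine equal in samples and standards. Select the kit that quantifies the least tissue with acceptable linearity and spike recovery, assessing each peptide separately. Then pool just enough organoids to put the harder-to-measure peptide comfortably above its limit, and treat the values as relative unless you calibrate with Arctic peptides.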